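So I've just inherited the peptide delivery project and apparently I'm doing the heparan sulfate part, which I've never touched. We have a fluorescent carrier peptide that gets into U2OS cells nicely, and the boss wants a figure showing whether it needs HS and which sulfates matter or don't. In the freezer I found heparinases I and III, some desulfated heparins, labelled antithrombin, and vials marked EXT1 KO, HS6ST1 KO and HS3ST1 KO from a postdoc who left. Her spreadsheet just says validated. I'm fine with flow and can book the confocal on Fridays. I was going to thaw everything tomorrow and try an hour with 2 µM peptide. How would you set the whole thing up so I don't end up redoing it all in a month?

Thaw tomorrow, but spend the first two weeks checking the lines and the assay, since "validated" could mean anything. Include the knockouts' own parental U2OS if you can find it.

1. Test for mycoplasma, freeze early stocks and sequence each edited locus. Ask the postdoc for her guides and data.
2. Buy the anti-HS antibody 10E4 and stain cells lifted with EDTA, because trypsin strips HS. EXT1 KO should be negative and the others positive. Antithrombin binding should fall in HS3ST1 KO, provided wild type gives a clear signal. Confirm HS6ST1 KO by disaccharide analysis at a core facility.
3. Pilot 0.5, 2 and 5 µM peptide for 15 and 60 minutes, with fixed cell density and serum and a viability dye. Choose a nonsaturating condition, since high concentrations can bypass HS.
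4. Separate uptake from surface sticking by washing with 100 µg/mL heparin and trypsinising before flow. A 4°C control estimates what remains outside. Use Fridays for live imaging, because fixation can redistribute peptides.
5. Test HS dependence with EXT1 KO and heparinase-treated wild type. Start with 5 to 10 mIU/mL of each enzyme for an hour at 37°C in serum-free medium containing calcium, and confirm 10E4 loss. Check the units, as one IU is about 600 Sigma units.
6. Test sulfates with the other knockouts and by competition with heparin and the desulfated versions at 0.1 to 100 µg/mL. If all the desulfated versions lose potency similarly, overall charge is the likely explanation.

Run three independent experiments with wild type on every plate, reporting background-subtracted median fluorescence. Fluorescent transferrin is a useful control for general endocytosis defects, and any knockout effect needs a rescue or second clone.

Be careful with the "don't matter" half of the figure. Related enzymes can still add 6-O and 3-O sulfates, and antithrombin reports only certain 3-O sites. An HS3ST1 KO may keep much of its 3-O-sulfate even with no antithrombin binding and no other isoform detectable by qPCR. If uptake is unchanged, write "does not require HS3ST1-dependent, antithrombin-binding HS" and leave other 3-O structures as untested. To see what remains in your line, ask the core for LC-MS/MS that includes 3-O-sulfated tetrasaccharides, which routine disaccharide analysis misses.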